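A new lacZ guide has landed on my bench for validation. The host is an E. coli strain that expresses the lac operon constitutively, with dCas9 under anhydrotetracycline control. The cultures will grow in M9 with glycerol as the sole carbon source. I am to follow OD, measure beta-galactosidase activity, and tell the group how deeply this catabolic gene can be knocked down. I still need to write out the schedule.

A catabolic target in minimal medium makes me check one thing: do the cells need this enzyme to eat what I am giving them? On lactose they would. Inducing during lag could then let weakly silenced cells take over, and I would test induction in early exponential growth with at least three doublings left.

These cultures run on glycerol, however, which requires no LacZ. A fully silenced cell feeds as well as any other, so I can go ahead and add anhydrotetracycline when I inoculate. Beta-galactosidase is stable, and every extra division under repression helps clear it.

I will dilute the targeting and non-targeting strains into medium with and without inducer, starting low enough to allow seven or so doublings before a mid-exponential harvest. After collecting them at matched OD, I will run Miller assays and calculate knockdown as one minus the ratio of targeting to non-targeting activity in the induced cultures. A further passage with inducer will show whether any remaining activity is simply carried-over enzyme.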